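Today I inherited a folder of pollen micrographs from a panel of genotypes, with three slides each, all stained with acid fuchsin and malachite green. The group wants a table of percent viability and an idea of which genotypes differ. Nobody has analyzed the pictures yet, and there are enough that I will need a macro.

My estimate will be 100 × green objects / red objects, since red shows all grains and green shows cytoplasm. I am tempted to use one small area cutoff to keep the aborted grains. But what else would that let through? Viable grains of some genotypes carry fuchsin-positive blobs, probably leaked cytoplasm, visible only in green. With f counted blobs per viable grain, I would multiply the true answer by 1 + f. All three slides could share that error.

So I need two cutoffs. I will look through every genotype's raw pictures and measure objects I have classified myself. The red minimum goes under the tiniest aborted grain. The green minimum goes just under the tiniest viable grain in the panel, which costs me no aborted grains because red counts those.

After thresholding and separating touching grains, I will count around 1,000 per sample. I also want to run both green cutoffs, see what vanishes, and compare with my own tallies genotype by genotype. If blob and grain sizes overlap, I will count by hand.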